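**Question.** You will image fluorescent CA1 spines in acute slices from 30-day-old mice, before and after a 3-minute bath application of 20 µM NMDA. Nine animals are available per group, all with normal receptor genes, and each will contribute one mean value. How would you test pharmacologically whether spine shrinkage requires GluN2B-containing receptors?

**Model answer.** Counting spines as independent replicates is the familiar danger, but one mean per animal avoids it.

The harder issue is that a drug leaves its target in place, and a protein deprived of one activity may retain others. In yeast, a heat-inactivated protein possibly goes on holding its partner, making a weakly binding replacement look worse than it is.

Here, a receptor with reduced current can still bind agonist, and shrinkage is known to depend on that binding and the GluN2B tail, without ion flow. Inhibiting current would therefore make a necessary subunit seem unnecessary.

Since allosteric Ro 25-6981 spares shrinkage even when current is halved, I would use the competitive glutamate-site antagonist conantokin-G. I would apply 2 µM, or vehicle, from 40 minutes before recording until the end, take a 30-minute baseline, and compare relative spine volumes 50–60 minutes after NMDA.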